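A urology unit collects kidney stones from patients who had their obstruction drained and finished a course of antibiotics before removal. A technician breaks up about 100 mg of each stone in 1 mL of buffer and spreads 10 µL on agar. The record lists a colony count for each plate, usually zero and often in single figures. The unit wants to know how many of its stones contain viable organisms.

Counting every empty plate as a sterile stone would understate colonization, by an amount that depends on how the stone was broken.

Let the fragment hold N viable organisms. Processing releases a fraction r, of which a fraction s survives, and the plate receives 1% of the liquid. The expected count is therefore m = 0.01 × N × r × s. Under random sampling, the chance of an empty plate is exp(−m).

When m is 300, cutting release to a third changes no verdict. When m is 3, the same cut raises the chance of an empty plate from 5% to 37%. Single-figure counts put this unit in the second range, so it should maximize r × s.

Brief hand grinding leaves coarse pieces and probably a low r. Short bead beating appears to raise r by more than it lowers s. Hence, beat the fragment with metal beads once, for 15 seconds at roughly 8,000 rpm, plate the slurry and identify any growth. The net gain is only loosely known, so verify it on randomized portions of equal mass.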